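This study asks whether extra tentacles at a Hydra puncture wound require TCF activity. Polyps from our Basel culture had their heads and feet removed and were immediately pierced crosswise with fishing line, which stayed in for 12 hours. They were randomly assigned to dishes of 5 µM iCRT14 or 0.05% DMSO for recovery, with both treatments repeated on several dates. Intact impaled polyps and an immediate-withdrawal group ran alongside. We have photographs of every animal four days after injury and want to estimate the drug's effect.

Low tentacle counts can mislead when the animals could not have responded even without a drug. That concern arises with AEP, which induces Wnt genes after impalement yet forms no ectopic heads. These polyps are Basel, a responsive strain, so the ordinary comparison of drug with vehicle is appropriate. Their wounds are transverse, so the second amputation needed for aboral heads does not apply either.

1. We will code the photographs so that the scorer cannot tell which treatment each animal received.
2. We will count ectopic tentacles per animal, including both isolated tentacles and those on complete ectopic heads. Tentacles regenerating normally at the oral end will be left out. Animals with no ectopic tentacles will remain in the data as zeros, and deaths will be reported separately by group.
3. We will inspect the controls for each date. The DMSO animals serve as the positive control and should form ectopic tentacles, while intact impaled animals should not. Any date with failed controls will be flagged, and results will be shown with and without it.
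4. We will plot individual counts and calculate a mean for each dish, since treatment was applied by dish.
5. We will subtract the average of the DMSO dishes from that of the iCRT14 dishes within each date. We will then report the mean of these differences with a 95% confidence interval across dates.
6. We will summarize the immediate-withdrawal group separately to describe the contribution of wound duration.

A clear reduction in otherwise healthy animals given iCRT14 will be read as support for TCF dependence in Basel. A wide interval that includes zero will be reported as inconclusive. The analysis can proceed on the existing photographs without another strain or further surgery.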